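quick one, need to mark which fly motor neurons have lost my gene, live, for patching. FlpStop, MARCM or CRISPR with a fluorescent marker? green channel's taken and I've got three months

FlpStop, provided an allele already exists for your gene. Inversion disrupts the gene and turns on tdTomato, so you can patch red cells live with green left free. Put it over a null, add a motor neuron driver such as OK371-GAL4 and UAS-Flp, and allow two or three generations.

If there is no allele, my order would be:

1. Use MARCM with a red reporter if you have a mutant on an FRT chromosome. It marks homozygous cells reliably, but needs induction while their precursors divide. That suits adult leg motor neurons, whereas embryonically born larval ones give few clones.
2. Use cell-specific CRISPR with UAS-Cas9 and a red reporter if a guide stock exists. It is quick, but red only marks driver expression, so some patched cells will retain function.
3. Make a FlpStop allele from a coding-intron MiMIC only as a backup, because injection and validation would use up your three months.

Order stocks today, and check in the first cross that the red is visible on your rig. Protein can outlast gene disruption, so confirm loss by staining or a known current, and use red cells carrying a wild-type copy as controls.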